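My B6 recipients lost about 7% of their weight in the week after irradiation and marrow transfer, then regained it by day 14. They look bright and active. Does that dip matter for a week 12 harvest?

No, that shouldn't affect a week 12 harvest. A 7% loss in the first week with recovery by day 14 is the usual course after irradiation. The mice eat and drink less while the gut lining repairs, then pick up as it heals and the graft starts producing cells. Yours will have had ten further weeks to recover, so keep them all in the study and keep your date.

Weekly weights and your normal health checks are enough from here, unless your protocol asks for more. Irradiated B6 mice often gain weight more slowly than untreated ones and develop grey fur, and neither is a concern. What would merit a call to the vet is a second, sustained drop, or hunching, pallor or diarrhoea. If one does start losing weight later, look at its incisors, since irradiation can damage them and softened food helps.

Weight recovery doesn't tell you how complete engraftment is, so if you have a congenic marker, a small bleed at six to eight weeks is worthwhile. After lethal conditioning, B cells and myeloid cells should be mostly donor by then, with T cells lagging.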